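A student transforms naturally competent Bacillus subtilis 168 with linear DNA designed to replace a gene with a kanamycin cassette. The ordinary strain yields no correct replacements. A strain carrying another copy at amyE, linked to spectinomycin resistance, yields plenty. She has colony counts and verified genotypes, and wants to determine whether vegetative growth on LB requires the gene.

Write the expected number of mutants as N × r × s × v. Here N counts competent cells, r is the probability of replacement, s is the probability of surviving the transition into selection, and v is 1 if an established mutant can grow and 0 otherwise.

An empty plate fits v = 0, but it also fits a small N × r × s. Since the extra copy may change that product, success in the merodiploid does not isolate v.

We therefore need another route to the null, with a control for its efficiency. Start from the deleted merodiploid and split one competent culture. Add equal amounts of linearized, chloramphenicol-marked amyE vector, either empty or carrying the gene. Select on LB with chloramphenicol only, allow for slow growth, identify spectinomycin-sensitive colonies, and verify their gene content.

Because the recipients and homology arms match, N and r approximately cancel in this ratio:

R = empty-vector replacements per microgram ÷ gene-vector replacements per microgram.

An R near 1 establishes viability and supplies the null. Zero with a productive control supports essentiality, which depletion can corroborate. A tiny positive R calls for suppressor sequencing, and a zero denominator says nothing.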